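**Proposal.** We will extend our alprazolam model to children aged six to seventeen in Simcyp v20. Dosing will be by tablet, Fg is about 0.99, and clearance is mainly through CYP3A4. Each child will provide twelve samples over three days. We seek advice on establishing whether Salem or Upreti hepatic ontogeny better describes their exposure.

**Review.** Sparse paediatric sampling is the usual objection, but this schedule should define AUC adequately.

I also considered whether an inherited setting could bias the comparison, since fitted quantities compensate for wrongly fixed ones. An uptake curve for plastics that ignores an initial burst, for example, returns an inflated rate. In v20, Salem includes a maturing gut whereas Upreti includes no intestinal ontogeny, which can confound liver comparisons for oral tacrolimus. Published experience is mixed, and warrants checking for drugs heavily extracted in the gut.

Such confounding needs substantial intestinal metabolism. Alprazolam loses about 1% there, and even doubling that activity would barely move AUC.

The ordinary procedure is therefore appropriate. Switch hepatic profiles with the remaining defaults intact, and calculate fold errors for AUC, peak and trough. Choose the profile with low error and the least drift with age, requiring an absolute average fold error no greater than 2.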